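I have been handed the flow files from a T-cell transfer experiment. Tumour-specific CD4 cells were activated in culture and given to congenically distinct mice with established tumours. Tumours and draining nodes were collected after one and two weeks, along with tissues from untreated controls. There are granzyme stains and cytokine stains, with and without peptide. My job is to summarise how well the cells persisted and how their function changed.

My first decision is what counts as a donor. These cells expressed CD4 going in, but after a week beside their antigen, a large share of the population may lack it. That share tends to be better at killing and poorer at making IFN-γ and TNF-α together. If I demand CD4, I could report too few cells, too little cytotoxicity and too much polyfunctionality, all from tidy plots.

So I will identify donors among live singlets by the congenic marker, with the untreated controls defining background. CD4 comes afterwards, to subdivide them. I need the negative fraction, f, for every tissue and date, taken from unstimulated samples because peptide can pull CD4 down. A rising f could otherwise pass for poor persistence, since a CD4 gate captures only (1 − f) of the total.

My table will show numbers, granzymes and cytokines for all donors, then each subset. I should also check the negatives for TCRβ, absence of other lineage markers and a peptide response.

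This behaviour rests on narrow mouse evidence, so f may prove small here. Even a large f would not show that these cells control the tumour.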